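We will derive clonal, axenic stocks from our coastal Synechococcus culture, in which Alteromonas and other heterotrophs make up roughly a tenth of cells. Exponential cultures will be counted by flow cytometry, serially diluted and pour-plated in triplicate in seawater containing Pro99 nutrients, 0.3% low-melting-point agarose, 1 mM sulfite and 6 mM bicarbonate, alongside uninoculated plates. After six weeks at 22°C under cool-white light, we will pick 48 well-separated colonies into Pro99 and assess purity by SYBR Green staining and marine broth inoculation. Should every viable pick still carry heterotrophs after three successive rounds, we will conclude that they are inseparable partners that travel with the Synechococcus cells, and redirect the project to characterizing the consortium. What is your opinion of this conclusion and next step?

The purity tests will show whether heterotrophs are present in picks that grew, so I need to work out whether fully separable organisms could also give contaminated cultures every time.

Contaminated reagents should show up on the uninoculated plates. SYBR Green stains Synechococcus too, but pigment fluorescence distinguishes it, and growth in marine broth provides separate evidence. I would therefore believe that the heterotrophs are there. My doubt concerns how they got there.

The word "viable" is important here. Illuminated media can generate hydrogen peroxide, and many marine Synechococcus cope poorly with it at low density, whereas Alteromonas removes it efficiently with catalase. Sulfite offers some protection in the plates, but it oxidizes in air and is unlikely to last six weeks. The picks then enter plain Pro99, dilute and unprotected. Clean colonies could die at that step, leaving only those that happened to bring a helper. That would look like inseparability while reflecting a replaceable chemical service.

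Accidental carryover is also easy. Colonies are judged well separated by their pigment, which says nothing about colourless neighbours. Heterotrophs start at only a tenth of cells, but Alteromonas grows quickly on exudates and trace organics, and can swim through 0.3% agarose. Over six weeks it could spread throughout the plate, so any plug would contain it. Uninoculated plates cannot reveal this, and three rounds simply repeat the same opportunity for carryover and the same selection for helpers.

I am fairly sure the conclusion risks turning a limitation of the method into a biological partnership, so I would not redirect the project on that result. Could your purity tests tell the two apart? They could not, because a heterotroph that swam in last week stains and clouds broth just like one attached from the start. Triplicate plates would agree because all three allow swimming.

The method must block contact while preserving the neighbours' chemical help, which a membrane can do. I would seed the agarose with about 100,000 Alteromonas per mL, overlay a 0.2 µm filter, and apply 10 µL spots averaging one Synechococcus each. Dry them completely, for 30–60 minutes, so contaminants have no film to swim through. Pick colonies into just 200 µL, keeping the cells dense enough to limit peroxide stress, and test as planned. One stable, clean clone would refute inseparability.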